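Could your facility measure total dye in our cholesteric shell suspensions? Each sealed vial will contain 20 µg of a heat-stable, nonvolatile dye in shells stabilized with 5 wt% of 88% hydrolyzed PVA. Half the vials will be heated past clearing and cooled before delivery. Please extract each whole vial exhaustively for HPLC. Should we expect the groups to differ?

Your heated samples cross a phase transition twice, which can defeat a coating that works at constant temperature. With this PVA, shells can burst within seconds of cooling from the isotropic phase, perhaps because acetate groups are expelled from the reordering liquid. If you needed intact shells, we'd suggest at least 98% hydrolysis, which also largely suppresses the anchoring change near clearing.

Breakage could only bias this assay, though, if we separated shells from their surroundings. We'll be extracting everything, and a burst shell leaves its dye in the same vial.

Expect about 20 µg in both groups, within filling and assay error. Keep your formulation and send the vials sealed, with some pure dye for our usual calibration curve.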